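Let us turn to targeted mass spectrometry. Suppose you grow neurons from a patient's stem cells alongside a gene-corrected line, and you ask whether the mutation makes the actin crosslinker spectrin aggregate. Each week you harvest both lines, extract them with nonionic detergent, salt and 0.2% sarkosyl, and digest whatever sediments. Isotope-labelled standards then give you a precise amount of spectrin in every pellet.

The instrument cannot tell you which peptides came from aggregates. Those washes can leave actin behind, so you may mostly be counting working spectrin. If mutant neurons lose that pool, your number can fall while aggregates accumulate. Develop a harsher preparation, using Triton, dense sucrose, salt with DNase, and 0.5% sarkosyl. Adjust it until actin is undetectable but a known aggregate, processed alongside, survives. Check both, because extra sarkosyl alone may not suffice. Then compare your lines in that fraction. Until you do, the direction of any change in aggregation remains unknown.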